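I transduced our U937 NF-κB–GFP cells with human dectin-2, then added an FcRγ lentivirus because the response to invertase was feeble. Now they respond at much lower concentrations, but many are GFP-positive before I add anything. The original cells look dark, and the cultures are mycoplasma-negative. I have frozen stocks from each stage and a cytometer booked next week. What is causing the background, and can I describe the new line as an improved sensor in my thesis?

Most people would sort for lower FcRγ and, if the background fell, conclude that excess adaptor fires by itself. But lowering FcRγ would also hide weak recognition of a real ligand. Dectin-2 binds mammalian high-mannose glycans, so your cells are most likely responding to their own culture. Step 2 tests that directly.

1. Run parental, dectin-2-only, FcRγ-only and double-expressing cells together. This establishes receptor dependence, though not binding. Equally bright parental cells would point elsewhere.
2. Split the double-expressing cells into ordinary medium, 25 mM mannose and 25 mM galactose. Mannose occupies the receptor without clustering it, and galactose is the nonbinding control. Maintain them for about 48 hours, because old GFP would mask the effect of a brief block. Keep the sugars present through a 16-hour mock stimulation, then run flow cytometry.
3. Confirm that mannose spares an unrelated pathway, for example in a dectin-1 reporter, since it can alter metabolism.
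4. If only mannose lowers the baseline, write "likely self-recognition." The ligand could be on the same cell, on neighbors or in serum. Leftover signal could be incomplete competition, lingering GFP or spontaneous activity. Prior support is limited to one engineered line, so your controls matter.
5. Before claiming improvement, measure dose discrimination, which can worsen even as brightness rises and EC50 falls. For the lines with and without extra FcRγ, collect about 100,000 cells each across ten invertase doses from zero to saturation.
6. Bin GFP and compute I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities to get channel capacity.
7. Correct the inflation from sparse bins by resampling at several sizes N, regressing capacity on 1/N and taking the intercept. Use a bin count where estimates level off and randomized data yield nearly zero bits.
8. Explain any difference by comparing signal power, the variance of per-dose means, with noise power, the mean of per-dose variances. Claim better discrimination only if capacity rose.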